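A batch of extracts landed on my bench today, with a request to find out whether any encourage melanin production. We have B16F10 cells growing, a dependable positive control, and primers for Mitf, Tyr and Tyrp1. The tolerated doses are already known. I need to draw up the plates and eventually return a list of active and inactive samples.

I should test each extract both alone and with a little αMSH, about 0.2 nM, after confirming that this amount does nothing by itself. My cells have no keratinocyte neighbors, so an extract that heightens their response to those neighbors could leave all three genes flat. My positive control would pass regardless, since it carries its own stimulus.

At 72 hours I will compare each combination with low αMSH alone, using 2^(−ΔΔCt). Anything that works only in combination gets listed as a potentiator, and nothing gets listed as inactive until it fails both ways.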